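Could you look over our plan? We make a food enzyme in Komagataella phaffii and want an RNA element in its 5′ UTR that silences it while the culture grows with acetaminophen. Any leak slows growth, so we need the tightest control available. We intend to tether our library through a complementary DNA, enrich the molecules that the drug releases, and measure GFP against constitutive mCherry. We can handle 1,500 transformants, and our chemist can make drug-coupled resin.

Use that resin for a second selection. Your tethering scheme, Capture-SELEX, favours RNAs that change shape, but it discards those whose docking region is paired internally, however well they would silence your enzyme.

Divide the library and never mix the halves. Give one about seven capture rounds, with five-minute elutions in 100 µM drug. Give the other about ten column rounds, preclearing on blank resin, washing with twelve column volumes and eluting with 500 µM drug. Freeze a sample each round.

Clone capture rounds five and seven and column rounds six, eight and ten. Sort for cells that express without drug, then test 100 clones from each pool. Score each as untreated GFP/mCherry divided by treated GFP/mCherry.

The crucial decision is where the other thousand assays go. When capture starts returning duplicates, give them to the late column pools. These may look dead on average and still contain one exceptional switch. Evidence on how often that happens is thin, so compare both arms' best clones in fresh transformants before choosing.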